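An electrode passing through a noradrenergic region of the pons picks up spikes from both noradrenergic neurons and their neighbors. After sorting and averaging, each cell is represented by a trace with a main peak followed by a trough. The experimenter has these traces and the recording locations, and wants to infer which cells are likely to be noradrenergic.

Compute D3/D2 and regard cells above about 1.7 as candidates. With the peak upward, D2 is the time from onset to the zero crossing that ends it, and D3 is the time from onset to the trough that follows.

To see why, model ordinary spikes as one shape stretched in time by a factor s that varies between recordings. If that shape crosses zero at time a and reaches its trough at time b, then D2 = sa and D3 = sb. Both durations grow with s, so a sufficiently slow ordinary spike passes a width threshold. Their quotient, however, stays at b/a, roughly 1.5.

A noradrenergic-type spike has a similar first phase but an extra trough delay d. Hence D3 = sb + d, and D3/D2 = b/a + d/(sa). Only the extra delay lifts the quotient above the ordinary value, and no notch is required.

The algebra does not supply 1.7, which is a lightly tested empirical boundary. Filter all traces alike and cut only where your own ratios show a gap. Other neurons can share this shape, so also require a site among tyrosine hydroxylase-positive cells.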